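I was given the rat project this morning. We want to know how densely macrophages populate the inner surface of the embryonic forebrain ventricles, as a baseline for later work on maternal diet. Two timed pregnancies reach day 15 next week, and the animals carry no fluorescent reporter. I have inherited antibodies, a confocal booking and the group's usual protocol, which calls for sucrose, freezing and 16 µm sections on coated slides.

What will hold these cells in place? They are stuck to the wall on one side and face fluid on the other. In mouse embryos, cryosection processing removes some and strands others on the glass, so I could get a low density and a false population of floating cells. Staining bare slices in wells strips the surface unevenly, which rules out a correction factor. I need to cover that surface before staining.

1. I will fix in 4% paraformaldehyde and embed the brains in agarose without opening the ventricles.
2. I will cut slices about 500 µm thick on the vibratome.
3. With as few rinses and transfers as possible, I will gently drop 2–3% low-melting agarose, cooled to about 37°C, onto each slice. This matters most, because the first block only surrounded the brain and the blade has now exposed its interior.
4. I will add a coverslip, wait for the gel to set, and lift the coverslip away.
5. I will stain the encased slices for CD206, for ZO-1 to show the surface, and for Iba1 because I lack a reporter. All three antibodies must recognize rat, and I will try incubations of one to three days.
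6. I will take confocal stacks away from both cut faces, plot signal against depth, and use only the evenly stained range.
7. I will report attached cells per area, cells in the wall per volume, and free luminal cells separately.

The first litter will be my pilot for fixation, gel strength and timing. The evidence is slim and comes from reporter mice, so both the species and Iba1 counting need checking. I will look for empty patches, clumps and cells on the glass, and try to obtain reporter tissue to image before and after staining. I must also stage carefully, since mouse densities change sharply within a day.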